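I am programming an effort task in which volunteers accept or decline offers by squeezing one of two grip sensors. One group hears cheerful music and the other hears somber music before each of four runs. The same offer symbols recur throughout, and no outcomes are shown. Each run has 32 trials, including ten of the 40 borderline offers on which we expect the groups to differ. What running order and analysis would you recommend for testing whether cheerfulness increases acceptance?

Give the first run as many borderline offers as it can hold. If you need four easy offers as fillers, put 28 there and the other twelve at the start of run two, counterbalancing which offers come late. More music may restore the reported mood without restoring its pull on decisions, so four equal shares could leave you with only about half the initial effect.

Use pilot data to decide whether those last twelve are worth including. For each schedule, compute R/√(τ² + p(1−p)/n) and take the higher score. Here n counts borderline trials, p is mean acceptance, and τ² is the within-group variance of true acceptance rates. The relative effect R is 1 for the first 28 alone and 0.7 + 0.3λ for all 40, where λ is the fraction surviving into run two. Try 0.45 and 0.7.

Fit a mixed-effects logistic regression with group, run and their interaction. Code the first run as zero and preregister the group coefficient as primary. These retention values are tentative, especially for music, so also plot acceptance differences across and within runs.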